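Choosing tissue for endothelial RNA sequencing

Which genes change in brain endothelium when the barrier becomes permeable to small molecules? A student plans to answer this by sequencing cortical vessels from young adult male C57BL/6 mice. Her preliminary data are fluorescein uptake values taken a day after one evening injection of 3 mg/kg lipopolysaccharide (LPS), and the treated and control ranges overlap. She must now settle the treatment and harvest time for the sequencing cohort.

Sequencing these animals would describe a response to LPS without establishing any connection to permeability. The student first needs mice that both leak and survive, and there may be no single dose that provides them. Moving up to 5 mg/kg can open the barrier somewhat, but it also kills some animals.

She should lower the dose and repeat it:

1. House the mice on a 12-hour light/dark cycle.
2. Inject 2 mg/kg LPS intraperitoneally an hour into darkness, under red light, giving controls vehicle.
3. Give the same amount the following evening, watching weight and humane endpoints.
4. Harvest 24 hours later, when leak should be consistent and mortality negligible.

This schedule rests on small groups of young males, and findings differ among laboratories. Before paying for libraries, she should verify in a small companion cohort that the mice survive and that their perfused cortex holds more fluorescein, relative to serum, than control cortex collected at the same hour. Any genes she finds will be correlates of small-molecule leak, since large tracers are not expected to cross.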